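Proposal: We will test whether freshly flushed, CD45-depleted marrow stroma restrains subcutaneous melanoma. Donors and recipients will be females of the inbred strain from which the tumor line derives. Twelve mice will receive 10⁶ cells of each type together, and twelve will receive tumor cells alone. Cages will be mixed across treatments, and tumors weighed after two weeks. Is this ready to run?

Review: Rejection of mismatched donor cells is the obvious concern, but your mice share a strain and sex. I am more troubled that one large dose stands in for all doses. That works only if activity never declines as the amount rises, and otherwise an active treatment can look inert. Your equal mixture may give a difference too small to detect, which you would read as evidence against the cells.

With this preparation, suppression can be evident at one stromal cell per ten tumor cells, weak at parity, and gone at two per tumor cell. Nobody knows why, and findings differ between laboratories, so please test it in your model before relying on it. Keep both existing groups, and add twelve mice each at 10⁵ and 2 × 10⁶ stromal cells, always with 10⁶ tumor cells. Make the 10⁵ group your main test, and repeat the best ratio independently.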